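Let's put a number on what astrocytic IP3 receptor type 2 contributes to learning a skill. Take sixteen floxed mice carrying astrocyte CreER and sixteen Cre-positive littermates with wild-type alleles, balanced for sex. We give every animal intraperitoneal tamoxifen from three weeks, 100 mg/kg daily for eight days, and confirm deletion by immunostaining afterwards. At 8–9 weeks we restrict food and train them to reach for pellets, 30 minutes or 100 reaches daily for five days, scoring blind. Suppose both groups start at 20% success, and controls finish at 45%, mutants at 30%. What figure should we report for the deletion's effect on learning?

We should report that the deletion reduced the five-day gain in reaching success by 15 percentage points. Controls improved by 25 points, from 20% to 45%, and mutants by 10, from 20% to 30%. The mutants therefore achieved 40% of the control improvement, a reduction of 60%.

We might wonder whether eight days of tamoxifen in juvenile mice leaves a mark of its own, since it acts on oestrogen receptors as puberty approaches and can slow growth. To account for our gap, however, it would have to fall more heavily on one group. We gave both the same dose at the same age, balanced them for sex and used littermates that all carry CreER, so any lasting effect of the drug, or of activating Cre, is present on both sides of the subtraction. The last injection also comes four to five weeks before training, ample time for the drug to clear. Tamoxifen could shift how well both groups learn, but we have no reason to assign it any of the difference between them.

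The matching starting scores make the comparison straightforward. The mutants could reach as well as controls at the outset, had the same room to improve and gained less under the same training schedule. Blind scoring keeps our expectations out of the counts, and immunostaining confirms that the receptor was lost.

For the uncertainty, we calculate each mouse's change from the first day to the fifth and compare the two sets of sixteen, taking the 95% confidence interval from the variation among animals. We lead with the absolute difference because the ratio of two gains is less stable. Our result reads: deleting astrocytic IP3 receptor type 2 reduced improvement in reaching success by 15 percentage points, or about 60% of the control gain.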